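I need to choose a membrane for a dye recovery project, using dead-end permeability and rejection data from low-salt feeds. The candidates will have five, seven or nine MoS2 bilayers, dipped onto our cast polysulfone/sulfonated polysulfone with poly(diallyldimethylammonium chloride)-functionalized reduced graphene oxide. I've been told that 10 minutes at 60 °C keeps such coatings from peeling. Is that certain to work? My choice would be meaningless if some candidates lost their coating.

It largely prevents visible peeling in exactly your system, which is enough to rely on, though short of a guarantee. Without drying, part of the coating can float off in water and distort your ranking. Why drying helps is unsettled, but the 60 °C treatment works whether contact or heat is responsible. Budget for roughly a fifth less permeability.

Keep your polycation, and give every candidate the 10 minutes without drying the support right through. Look for loose film on immersion, expecting little or none, then rank the intact membranes on rejection and permeability together.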